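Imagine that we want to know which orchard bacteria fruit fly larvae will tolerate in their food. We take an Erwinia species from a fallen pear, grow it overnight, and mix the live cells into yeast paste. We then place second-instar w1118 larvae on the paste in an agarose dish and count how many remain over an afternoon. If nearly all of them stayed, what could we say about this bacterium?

We could say very little yet, because the surface under the food can decide the result. Take a relative, Ecc15. Larvae rapidly leave yeast containing its live, stationary-phase cells on LB or apple agar, yet stay on the identical mixture on agarose. Most likely the cells need the plate's nutrients to make a repellent cue, although an effect of the plate on the larvae remains possible.

Whether another Erwinia behaves this way is an open question. Nor does LB make every bacterium repellent, since larvae stay on E. coli there for hours.

So we set up four conditions together, with contaminated and clean yeast on both agarose and LB, and watch for 2.5 hours. Larvae should stay on the clean yeast. If they leave our isolate equally on both surfaces, agarose is fine. If they leave only on LB, we switch to nutrient plates. If they stay on both, we check the dose and run Ecc15 on LB at a nominal OD600 of 40. Only when that control works do we conclude that our isolate triggers no rapid escape.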